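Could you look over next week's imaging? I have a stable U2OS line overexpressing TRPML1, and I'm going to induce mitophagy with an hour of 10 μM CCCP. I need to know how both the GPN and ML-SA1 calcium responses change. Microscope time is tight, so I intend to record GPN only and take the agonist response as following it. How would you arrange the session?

That shortcut would give you the wrong direction for ML-SA1. With your treatment and an overexpressing line, the GPN response drops while the agonist peak climbs. The climb most likely reflects oxidative sensitization of TRPML1, though reduced calcium uptake by mitochondria may add to it.

Spend your microscope time on four groups from each plating: vehicle with GPN, CCCP with GPN, vehicle with ML-SA1, and CCCP with ML-SA1. Each coverslip gets one probe only, so that neither is tested on a store the other has depleted. Record Fura-2 in calcium-free saline with 1 mM EGTA, and compare each treated group with its own vehicle control.

GPN bypasses the channel, making it your approximate store indicator, although this two-probe approach has yet to be tested against direct readings of lysosomal content. The agonist peak can't serve that purpose. Nor will the mismatch prove a TRPML1 leak, which requires showing a fall in luminal calcium that depends on channel activity. Book all four groups and present both results.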